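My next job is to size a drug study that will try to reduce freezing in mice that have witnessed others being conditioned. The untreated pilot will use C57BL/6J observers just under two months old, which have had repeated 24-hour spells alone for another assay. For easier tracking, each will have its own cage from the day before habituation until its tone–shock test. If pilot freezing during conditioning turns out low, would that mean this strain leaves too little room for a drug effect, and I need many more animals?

A low baseline could come from the individual cages. With this age, strain and history of separations, about two days of living alone reduces observers' freezing, especially during their own tone–shock trials. A sample size built on that pilot would carry the housing effect into the whole drug study.

I'll track the mice by tail marks and leave them with cagemates before and between sessions, with only short separations for procedures. That should give more freezing during conditioning. I'll calculate animal numbers from the group-housed pilot and house the drug cohort the same way.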